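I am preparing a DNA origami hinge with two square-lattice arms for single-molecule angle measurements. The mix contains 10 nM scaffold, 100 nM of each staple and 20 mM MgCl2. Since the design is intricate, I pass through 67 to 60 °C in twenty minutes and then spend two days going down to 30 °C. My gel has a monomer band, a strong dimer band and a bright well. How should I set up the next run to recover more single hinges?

Measure the temperatures at which the hinge folds, anneal only there, and then cool quickly. Intricate square-lattice designs can fold within hours, partly above 60 °C. You may be rushing through the useful range and then giving finished hinges two warm days to associate.

Place your normal mix in a temperature-controlled fluorometer, with excitation and detection matched near 350 nm and any monochromator offset corrected. Denature at 67 °C, then record scattering for 30 minutes at each successively lower degree. Early high readings may be bubbles. Use this cooling record, because melting occurs at higher temperatures.

Select the steps with large increases. Hold fast ones for 10–30 minutes and slow ones for about an hour. Precede them with 15 minutes at 67 °C and finish by dropping directly to 4 °C.

Without an instrument, try 65 to 58 °C at 30 minutes per degree between that same start and finish, although this misses designs that fold lower. The evidence is qualitative and limited, so compare gel lanes and image the extracted monomers.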